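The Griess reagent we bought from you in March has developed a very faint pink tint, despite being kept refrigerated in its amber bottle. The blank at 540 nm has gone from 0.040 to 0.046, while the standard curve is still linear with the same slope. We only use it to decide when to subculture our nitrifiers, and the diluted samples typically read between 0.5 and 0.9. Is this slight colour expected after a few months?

Yes, a very faint pink tint is common after a few months, even with refrigeration in an amber bottle, and your reagent is fine to keep using. Griess reagent picks up traces of nitrogen oxides from the air each time it is opened, and these produce the same dye as the nitrite in your samples.

Your blank has risen by only 0.006, which is about 1% of your usual readings and disappears when you subtract it. The linear curve with an unchanged slope shows that the reagent is still working properly, so this won't affect when you subculture.

Carry on running a fresh blank and a mid-range nitrite standard with each set of samples. Keep the bottle cold and tightly capped, and pour out what you need for the day so that pipette tips never go into the stock. As a rule of thumb, I'd replace it at its expiry date, or sooner if it turns distinctly pink or brown, the blank climbs towards 0.1, or a fresh standard reads more than about 10% off its usual value.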